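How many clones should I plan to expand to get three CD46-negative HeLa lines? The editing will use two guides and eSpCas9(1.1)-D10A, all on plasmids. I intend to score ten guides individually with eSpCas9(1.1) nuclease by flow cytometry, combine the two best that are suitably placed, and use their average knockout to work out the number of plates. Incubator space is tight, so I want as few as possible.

Your clone count depends on the knockout fraction of the actual nickase pair, and averaging nuclease scores will not give you that. Guides that cut poorly with eSpCas9(1.1) can pair well under its D10A form, so your shortlist could also miss the pair needing the fewest plates.

Run a pilot first. Combine opposite-strand guides with outward-facing PAMs, up to roughly 100 bp apart. Include your intended pair, and also match the poor cutters with good ones wherever their positions permit. Transfect each combination with eSpCas9(1.1)-D10A at equal total DNA, and measure CD46 loss against a non-targeting control. This turns up good pairs with a weak member, though whether it outperforms pairing nuclease winners as a general strategy is untested.

Call the best pair's background-corrected negative fraction p. If negative and positive cells form clones equally well, expanding N clones yields N × p negative lines on average. Thus 3/p clones gives three only on average, while about 6.3/p gives at least a 95% chance of three or more.

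Take the best pair from the pilot, and seed enough wells to obtain 6.3/p surviving clones, rounded up.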